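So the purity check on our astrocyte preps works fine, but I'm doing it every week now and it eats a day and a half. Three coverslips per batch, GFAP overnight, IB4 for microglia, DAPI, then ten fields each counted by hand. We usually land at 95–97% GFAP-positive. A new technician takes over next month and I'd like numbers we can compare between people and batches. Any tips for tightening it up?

The biggest gain will come from automating the counts and fixing the scoring rules before the handover.

- Count in CellProfiler or QuPath by segmenting DAPI nuclei and measuring each marker in a narrow ring around them. Validate against about 20 hand-counted fields, including your worst batch.
- Check IB4 against Iba1 once on untreated coverslips. At least in rat cultures, IB4 can miss ramified microglia among astrocytes and understate contamination. If Iba1 finds more cells, switch to it, using a GFAP antibody from a different host.
- Try GFAP for one to two hours at room temperature, then add IB4 with the secondary in calcium-containing buffer (or Iba1 with the primary). Compare once with overnight staining, and you should be able to finish in half a day.
- Standardize passage, density and days after plating. Subconfluent cells are easier to score, because neighboring GFAP processes can make contaminants look positive.
- Image preset positions, focus on DAPI and keep exposures constant. About 1,000 cells per batch gives roughly ±1.2 percentage points at 96% from counting error alone, so 95% versus 97% means little.
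- Report GFAP-positive, microglial and double-negative percentages separately, with a rule for double positives.
- Include a no-primary control and a mixed glial coverslip, so failed microglial staining can't pass as purity.

Have the technician stain and score three batches in parallel with you, blinded, aiming for agreement within two points. If results aren't needed immediately, store fixed coverslips in PBS with azide at 4°C and stain fortnightly. With an automated microscope available, a 96-well imaging plate saves mounting too.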